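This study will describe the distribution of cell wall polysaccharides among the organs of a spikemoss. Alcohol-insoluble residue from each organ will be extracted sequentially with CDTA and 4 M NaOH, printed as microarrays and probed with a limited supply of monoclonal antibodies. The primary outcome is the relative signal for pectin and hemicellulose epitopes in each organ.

Every pectin antibody will be assigned to the NaOH extract first, because spikemosses release pectin epitopes mainly there and CDTA alone could falsely indicate absence. JIM5 will be included, as it can detect homogalacturonan after 4 M NaOH, with LM19 covering unesterified material it may miss. Remaining stock will go to CDTA to confirm the pattern, which is established in few species. We will report NaOH signal / (CDTA signal + NaOH signal) from unsaturated spots representing equal starting wall mass, without inferring mass fractions or native esterification.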